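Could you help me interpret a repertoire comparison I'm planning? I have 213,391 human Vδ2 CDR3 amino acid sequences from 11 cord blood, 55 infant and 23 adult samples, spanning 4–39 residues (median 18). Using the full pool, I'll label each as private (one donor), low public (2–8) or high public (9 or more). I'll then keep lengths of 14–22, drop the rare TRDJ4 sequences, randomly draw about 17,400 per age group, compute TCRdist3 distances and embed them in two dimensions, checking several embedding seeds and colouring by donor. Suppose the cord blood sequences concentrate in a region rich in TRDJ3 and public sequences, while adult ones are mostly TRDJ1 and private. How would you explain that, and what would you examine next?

My first thought is whether the selection could create this pattern. I would be analysing about 52,200 sequences, roughly a quarter of the pool, but a random draw of 17,400 estimates any proportion with a standard error of at most about 0.4 percentage points. The contrast described would be tens of points. Publicity is assigned beforehand, so thinning cannot turn public sequences into private ones. The length filter is not random, but it brackets the median, and TRDJ4 is rare. Trimming short, germline-like junctions and long, insertion-rich ones should, if anything, soften the age difference.

Next I wonder about the sharing threshold. Nine donors means nearly all of the 11 cord samples, but only about a tenth of all 89, so the 55 infants will strongly influence what counts as public. Deeper sequencing also reveals more sharing. That affects the exact percentages, but it cannot change which J segment a sequence uses, and having few cord donors hardly favours calling their sequences public.

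I also expect TCRdist to group sequences by J segment and length, because J encodes part of the CDR3. The existence of a TRDJ3 region is therefore unsurprising. The informative result is that cord sequences preferentially occupy it across donors and seeds.

I would read this as a real developmental shift. Fetal Vδ2 cells favour TRDJ3 and rearrange with little TdT activity, so few N additions are made and different people repeatedly generate the same junctions. Postnatal production favours TRDJ1 and more insertions, giving largely private sequences, with later expansion shaping which persist. Next I would compare J usage, length and publicity per donor in the unfiltered data, and see whether infants shift progressively with age. With nucleotide sequences, I would count N additions, estimate generation probabilities and look for multiple encodings of public CDR3s, comparing within each J segment.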